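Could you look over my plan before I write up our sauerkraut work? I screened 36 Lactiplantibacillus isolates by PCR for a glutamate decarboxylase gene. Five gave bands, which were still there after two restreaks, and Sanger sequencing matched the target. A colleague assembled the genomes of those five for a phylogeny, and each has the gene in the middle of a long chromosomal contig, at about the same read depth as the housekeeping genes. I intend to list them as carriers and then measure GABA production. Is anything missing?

Your plan is sound, and you can list all five as carriers.

Screens of fermented foods go wrong when a band and its sequence are the only evidence. PCR can amplify traces of template that do not belong to the isolate, and those traces can remain detectable through repeated restreaking. In that situation, you would need qPCR showing roughly one or more gene copies per genome, or a genome sequence containing the gene.

Your colleague has already supplied the latter for every positive. Trace DNA would contribute few reads, if any. It would not put the gene within chromosomal sequence at the same depth as the housekeeping genes. Additional qPCR or passaging would therefore add nothing to the carriage call.

1. Record the contig, neighboring genes and relative depth for each isolate.
2. Report that five isolates were identified by PCR and confirmed by genome sequencing.
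3. Start the GABA measurements with your usual controls, since having the gene does not tell you how much product a strain makes.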